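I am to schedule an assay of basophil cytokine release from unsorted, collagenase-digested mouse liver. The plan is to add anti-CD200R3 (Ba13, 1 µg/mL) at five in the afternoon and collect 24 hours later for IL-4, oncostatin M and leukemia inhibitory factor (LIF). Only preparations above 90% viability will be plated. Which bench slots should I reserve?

Dead cells are the obvious worry, but the viability cutoff covers that. What bothers me is the long blind interval, since a prompt response can subside unseen. Tempol does this in inflamed mouse skin: the antioxidant suppresses a damage marker within half an hour, yet next-day samples show nothing.

My next-day medium might likewise give a false negative. In lung digests, induced LIF can show at 3 hours and be indistinguishable from control at 24. Separately, Ba13 at this dose can leave all three cytokines flat there, while anti-FcεRIα (MAR-1) raises them. The reasons are unknown and other labs' results are mixed, so for liver I need a test.

I'll book a morning digestion and stimulate a million cells per well at noon with MAR-1 at 1 µg/mL, beside Ba13 and isotype wells. The main harvest will be at three, with separate wells collected the following noon to see whether anything fades.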